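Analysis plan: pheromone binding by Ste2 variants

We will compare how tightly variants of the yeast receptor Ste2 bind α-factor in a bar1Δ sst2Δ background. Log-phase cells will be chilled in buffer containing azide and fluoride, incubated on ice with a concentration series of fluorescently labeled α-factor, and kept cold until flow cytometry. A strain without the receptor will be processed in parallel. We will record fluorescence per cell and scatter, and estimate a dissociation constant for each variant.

The signal in these samples arises when labeled peptide attaches to receptors already on the cell surface. It rises with concentration as those receptors fill, on top of autofluorescence and nonspecific binding.

Per-cell fluorescence needs extra care when growing yeast respond to pheromone for hours. Such cells form shmoos and can accumulate several times more reporter protein regardless of promoter, which calls for side scatter normalization and constitutive controls. Our cells meet pheromone only while ice-cold and depleted of energy, so they can neither grow projections nor build up protein. We will therefore analyze fluorescence per cell directly.

At each concentration, we will subtract the signal of the receptor-free strain to obtain specific binding, F. We will fit F = Fmax × L/(Kd + L), where L is the free ligand concentration, after the usual checks that binding has reached equilibrium and that the cells do not appreciably deplete the ligand. Each biological replicate will be fitted separately, and we will report Kd with a confidence interval for every variant.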